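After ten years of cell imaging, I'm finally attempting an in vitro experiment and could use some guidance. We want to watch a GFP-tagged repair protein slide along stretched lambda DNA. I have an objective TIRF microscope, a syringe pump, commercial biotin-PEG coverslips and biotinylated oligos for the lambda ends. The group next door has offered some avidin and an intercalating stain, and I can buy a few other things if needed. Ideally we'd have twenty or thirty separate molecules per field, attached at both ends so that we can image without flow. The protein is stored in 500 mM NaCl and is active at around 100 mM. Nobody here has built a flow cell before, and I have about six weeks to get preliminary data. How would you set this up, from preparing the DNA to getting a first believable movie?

Use a tape flow cell and buy streptavidin, because positively charged avidin sticks DNA to the surface.

Heat lambda to 65 °C, then anneal and ligate the phosphorylated biotin oligos one at a time, since they complement each other. Remove excess oligo by gel filtration, and always use wide-bore tips.

Sandwich double-sided tape with a 2 mm channel between your coverslip and a drilled slide, and epoxy in tubing, or buy adhesive channel slides. Degas buffers, because bubbles destroy tethers. Block with BSA, add 0.1 mg/ml streptavidin for ten minutes and rinse. Draw through 10 pM DNA at about 100 microlitres per minute, so one end catches and the other binds while stretched. Include about 150 mM NaCl in this step, since native streptavidin is negatively charged and may repel DNA at low salt. Stain and look for 12 to 14 micron molecules that stay extended without flow but wobble sideways. Increase flow if they're slack. If they're sparse, load longer, then check whether more salt helps.

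Wash out the stain, which can alter binding. Add 0.1 to 1 nM protein with 0.2 mg/ml BSA at 100 mM final NaCl, counting the storage salt. Record 30 to 50 ms frames, then restain to locate the DNA. Believable sliding follows the DNA in both directions, well beyond the jitter of stuck spots.

Allow two weeks each for tethering, protein conditions and repeats. If double tethering stalls, single tethers under flow will provide preliminary data, though flow biases sliding.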